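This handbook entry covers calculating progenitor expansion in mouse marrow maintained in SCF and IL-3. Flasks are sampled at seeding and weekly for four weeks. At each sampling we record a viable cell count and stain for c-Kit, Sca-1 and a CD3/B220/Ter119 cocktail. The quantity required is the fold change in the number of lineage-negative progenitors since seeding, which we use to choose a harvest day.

Mast cells can dominate these flasks by weeks three to four, and they bind antibodies nonspecifically. A fluorescence-minus-one (FMO) gate misses this binding and calls many of them lineage-positive, while the rest can pass as progenitors.

1. Give FcεRIα its own channel, because mast cells can resemble c-Kit+Sca-1+ cells. Add CD11b and Gr-1 to reveal myeloid cells.
2. Prepare a full stain, lineage FMO and isotype tube for every condition and week, because background changes with age. The isotype tube carries the whole panel, with lineage antibodies replaced by controls of the same isotype, fluorochrome and concentration.
3. Pretreat all three with heparin and Fc block, since Fc block alone may fail. Leave an additional isotype tube without heparin. Titrate beforehand to the lowest dose that brings isotype staining near the FMO without dimming fresh marrow positives.
4. Draw the boundary above the dim population in the identically treated isotype tube, for example at its 99.5th percentile. This is the essential step, even without heparin, because that tube displays the unwanted binding. The FMO suffices wherever the two agree.
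5. Subtract the FMO percentage above the FMO boundary from the isotype percentage above it to estimate the artifact. These events should be mainly FcεRIα-positive and decline with heparin. Otherwise, investigate dead cells, excess antibody and compensation.
6. Verify that fresh marrow positives clear the boundary, so that real staining is retained. Check other dim channels with their own isotypes, since they may be affected too.
7. Record FcεRIα-positive and FcεRIα-negative lineage-negative cells separately. Multiply the live-cell fraction that is lineage-negative, FcεRIα-negative and c-Kit+Sca-1+ by the viable count, correct for splits, and divide by the equivalent number at seeding. This keeps mast cell growth out of the estimate.

The supporting evidence is qualitative and from one culture system. The titration and percentile are unvalidated suggestions, so retain steps 5 and 6.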